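# Choosing a neuronal medium for astrocyte Nrf2 assays

## Advanced DMEM/F12 raises the baseline

LUHMES neuronal differentiation medium (Advanced DMEM/F12 with N-2, glutamine, penicillin/streptomycin and tetracycline) raises basal activity of the Nrf2 target NQO1 in primary human astrocytes within 32 hours. The rise depends on Nrf2 and occurs without neurons, cAMP or GDNF. Normalizing to matched vehicle wells hides it.

Dimethyl fumarate, CDDO-Me and the Keap1-Nrf2 disruptor 18e induce NQO1 in astrocytes alone in maintenance medium, but give roughly no induction in LUHMES co-cultures in this neuronal medium. Validation in maintenance medium therefore serves for experiments that stay there, but cannot qualify a co-culture.

The medium may saturate Nrf2, but this hasn't been shown. Neurons could instead dilute or alter the astrocyte response, or high readings could approach the assay's limit, so switching medium might not restore induction.

## Which medium to try

The responsible ingredient is unknown. Omitting tetracycline does not prevent the rise. Adding glucose or N-2 to maintenance medium, or removing its serum or growth supplement, does not reproduce it. With a high baseline and flat response, try another base before removing supplements or adding replicates. A nonsignificant upward trend alone does not show lost induction.

Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin is workable for astrocytes alone. It may raise the baseline slightly, but allows induction by 40 µM dimethyl fumarate. Pre-incubate cells in it for 24 hours.

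Standard DMEM/F12 with the LUHMES supplements does not raise the baseline, although induction in it remains uncertain.

## Check astrocytes alone

Compare 10 nM CDDO-Me with 0.1% DMSO for 30 hours in maintenance, intended and Neurobasal media. Measure dicoumarol-subtracted NQO1 using 1 and 2 µg protein, comparing baselines too. If induction:

- Fails everywhere, check compound, assay and replication.
- Appears only with less lysate, dilute.
- Disappears in the intended medium, choose one preserving it.
- Survives, proceed to co-culture.

## Moving to co-culture

These effects are known for NQO1 activity in one supplier's cortical astrocytes. Whether they extend to iPSC-derived astrocytes or other Nrf2 targets isn't established, nor is Neurobasal's performance in LUHMES co-culture.

If induction works in astrocytes alone but fails in co-culture in the same medium, investigate the neurons' contribution. If you cannot run the check, start with Neurobasal/B-27. Either way, confirm neuronal differentiation and induction in the actual co-culture before choosing replicate numbers.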